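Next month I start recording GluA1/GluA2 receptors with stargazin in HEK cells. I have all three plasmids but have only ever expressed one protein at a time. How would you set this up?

I would cotransfect all three with GluA2 in excess, then confirm heteromer formation in every cell by its rectification. First check that your GluA2 is the edited R form, since that test depends on it, and note whether each subunit is flip or flop, which affects kinetics.

For a 35 mm dish, start with about 1 to 1.5 µg of total DNA at 1:2:2 GluA1:GluA2:stargazin, plus 0.1 µg of GFP, using your usual reagent. Add 30 to 50 µM NBQX to the medium, because glutamate in it can kill cells expressing these receptors. Replate sparsely onto coated coverslips and record at 24 to 48 hours, washing the NBQX out thoroughly and choosing isolated, moderately green cells.

Use standard saline outside and a caesium-based internal solution with 100 µM spermine, since native polyamines wash out. Hold at −60 mV for responses, then collect a current-voltage curve from −80 to +60 mV. Heteromers give a nearly linear curve, whereas inward rectification reveals GluA1 homomers and calls for more GluA2. For kinetics, apply 10 mM glutamate to outside-out patches with a piezo-driven theta tube, using 1 ms pulses for deactivation and 100 ms for desensitization. If you only have slow perfusion, whole-cell recording with 100 µM cyclothiazide works well for amplitude and rectification, particularly with flip isoforms.

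Check stargazin separately by comparing kainate and glutamate responses, as it greatly increases kainate's relative efficacy. In the first week, include GluA1/GluA2 without stargazin and GluA1 with stargazin but no GluA2, so you know what each missing component looks like.

If stargazin incorporation varies too much, move it to a vector carrying a second fluorescent marker. A receptor-stargazin fusion is better when you need defined stoichiometry.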